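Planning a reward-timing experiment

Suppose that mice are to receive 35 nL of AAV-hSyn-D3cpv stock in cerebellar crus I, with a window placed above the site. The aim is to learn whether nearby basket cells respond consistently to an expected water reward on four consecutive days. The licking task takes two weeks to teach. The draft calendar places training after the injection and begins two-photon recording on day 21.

This calendar risks recording after the cells have died. These interneurons are bright by days 3–4, but remain usable only until roughly day 6, or day 12 with mannitol. Their axons bleb, and death follows within days.

Plan from the end instead. Counting injection as day 0, adopt a conservative deadline of day 5 without mannitol or day 10 with it. Then calculate:

Latest start = deadline − (sessions − 1) × spacing.

Four daily sessions must begin by day 2 without mannitol, which is too early, or by day 7 with it. Therefore give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus. Implant the headplate in an earlier surgery and complete training before injecting. Allow three days of recovery, map cells on day 4, and record on days 5–8.

These limits rest on few animals, so pilot your batch with stacks every two to three days from day 3. Finish two to three days before any beading, swelling or cell loss appears. Repeat stacks at each session and three days after the last, because moderate brightness does not establish health.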